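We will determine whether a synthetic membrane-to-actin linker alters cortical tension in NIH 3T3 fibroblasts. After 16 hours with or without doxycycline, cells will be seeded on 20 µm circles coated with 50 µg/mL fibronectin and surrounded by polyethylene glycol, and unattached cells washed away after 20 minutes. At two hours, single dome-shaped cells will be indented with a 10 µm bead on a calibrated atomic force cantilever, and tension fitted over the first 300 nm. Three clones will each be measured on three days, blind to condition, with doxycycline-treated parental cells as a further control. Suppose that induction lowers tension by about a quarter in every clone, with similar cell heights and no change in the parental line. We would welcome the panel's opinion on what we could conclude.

It helps to follow one of your cells through the day. It makes linker for 16 hours, is detached and rounds up, lands on fibronectin, and then spreads until it meets the polyethylene glycol. Could it still be recovering when you indent it, so that you measure delayed spreading instead of a difference in the cortex? Cortical actin and myosin turn over in seconds to minutes, and a fibroblast can normally cover such a small circle well within two hours. A lag big enough to shift tension by a quarter should also show in cell shape, and your heights are similar. The linker should still be present even if doxycycline is left out at seeding, since two hours is short for clearing a typical accumulated protein.

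The wash at 20 minutes is the next thing the cell has to get through. If the linker altered adhesion, you might retain a different subset of induced cells. To produce your result, however, the wash would need to remove a substantial fraction and sort them by tension in all three clones. Fibroblasts attach quickly to fibronectin coated at this concentration, so I think that unlikely.

Finally, the cell experiences a new actin-binding protein and a new membrane protein as well as a tether. Either part could contribute at high expression. The unchanged parental cells deal with doxycycline itself, but cannot separate these possibilities. This limits the mechanism you can claim without undermining the effect of the construct.

You could conclude that inducing the linker lowers cortical tension by about 25% in confined, dome-shaped NIH 3T3 cells, reproducibly across clones and without explanation by doxycycline or cell height. The design answers your question as it stands. To go further and attribute the decrease specifically to membrane-to-actin tethering, compare the membrane anchor alone and the actin-binding domain alone at matched expression.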